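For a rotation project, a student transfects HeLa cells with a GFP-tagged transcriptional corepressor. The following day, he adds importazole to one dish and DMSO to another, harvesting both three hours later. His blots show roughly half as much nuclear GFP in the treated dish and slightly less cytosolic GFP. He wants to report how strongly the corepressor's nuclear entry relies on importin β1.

**What would "import was halved" get wrong?** It ignores abundance. Importazole can deplete transiently expressed proteins within three hours, so even cytosolic bands can fade during an import block.

**What would demonstrate dependence?** He should add a non-nuclear GFP fusion with the same promoter to gauge the general decline. The corepressor's proportional nuclear loss must repeatedly exceed that decline and its own cytosolic loss, while the control's nuclear background holds.

**What remains to be checked?** He should blot both constructs in drug and DMSO whole lysates, because not every lab sees the decline and the control may behave differently.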